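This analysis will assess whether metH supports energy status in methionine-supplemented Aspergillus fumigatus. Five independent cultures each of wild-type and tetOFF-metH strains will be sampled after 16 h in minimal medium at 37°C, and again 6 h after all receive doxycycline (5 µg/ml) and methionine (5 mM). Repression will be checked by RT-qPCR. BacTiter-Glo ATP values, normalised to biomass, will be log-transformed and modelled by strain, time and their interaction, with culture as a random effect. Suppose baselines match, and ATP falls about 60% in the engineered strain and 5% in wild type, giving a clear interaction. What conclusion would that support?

Let's start with what the interaction measures. The engineered strain keeps 40% of its ATP and wild type keeps 95%, so we have a ratio of about 0.42, or 58% less than expected from the wild-type change.

Could doxycycline itself do that? It can impair mitochondrial translation, but both strains get the same dose, the same methionine and the same six hours of ageing. We would need the engineered strain to be far more drug-sensitive for reasons unrelated to metH. With matching baselines and almost no wild-type response at this modest dose, that is unlikely.

Next we ask whether the assay could mislead us, since hyphae are harder to extract than bacteria and repression may change growth. Normalising to biomass handles the difference in the amount of mycelium. Recovery would have to fall by more than half in one strain within six hours, with much of its mycelium already formed before treatment. A modest shift is conceivable, but one that large is unlikely.

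So, provided RT-qPCR confirms repression, we can conclude that metH expression is needed to maintain normal ATP per unit biomass under these conditions, even with 5 mM methionine supplied. That supports a role in energy status which external methionine does not replace. It leaves the route open: disturbed folate cycling or homocysteine handling could be involved, and we have not distinguished reduced ATP production from increased consumption or a smaller adenine nucleotide pool.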